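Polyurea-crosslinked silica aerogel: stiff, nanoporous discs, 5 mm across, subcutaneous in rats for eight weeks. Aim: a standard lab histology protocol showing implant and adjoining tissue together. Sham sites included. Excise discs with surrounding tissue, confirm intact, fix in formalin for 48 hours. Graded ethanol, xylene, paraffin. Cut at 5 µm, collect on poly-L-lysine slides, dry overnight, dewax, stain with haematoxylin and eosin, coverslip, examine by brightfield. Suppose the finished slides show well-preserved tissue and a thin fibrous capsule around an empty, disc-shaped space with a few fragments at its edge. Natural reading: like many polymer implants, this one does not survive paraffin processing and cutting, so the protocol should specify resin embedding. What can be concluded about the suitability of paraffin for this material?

The preserved tissue shows that fixation and processing suited the tissue, and the capsule shows where the disc lay. Because the disc was intact at excision, resorption in the rat cannot explain the space. Sham sites help interpret the tissue response but say nothing about the material. Some later step is responsible, and resin is justified only if it addresses that step.

Formalin, ethanol and xylene are unlikely to dissolve a covalently crosslinked silica and polyurea network, although swelling or shrinkage could loosen it from the capsule. Wax might infiltrate the nanopores poorly, and a stiff disc could shatter under the blade. The edge fragments fit that account, but they would also remain if a complete slice had been cut and most of it had later come away.

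That possibility makes the slide coating relevant. Poly-L-lysine holds tissue largely by presenting positive charge to a negatively charged section. Bare silica would suit it, but here the silica is coated in polyurea, which need not be attracted and could be repelled if residual amines are protonated. A stiff, porous slice also makes poor contact with glass. Xylene then removes the wax that was holding it in place, so the disc could float off during dewaxing or staining while the tissue stays attached. Overnight drying does not rule this out.

The mountant has a second effect too. By filling the pores it reduces optical contrast, so a 5 µm slice that takes up little dye could look empty in brightfield. Visible fragments make this less likely, although they might stain only because the implant's surface absorbed protein.

Breakage, detachment and invisibility can thus give much the same finished slide, and only the first counts against paraffin. Distinguishing them takes a few sections from the existing blocks, far less work than adopting resin.

Paraffin has not been shown to be unsuitable, and the protocol should not yet specify resin. I would recut a block and follow the disc from block face to ribbon to dried slide, then through dewaxing and staining, using phase contrast or a lowered condenser. If it arrives on the slide intact, paraffin can stay and the correction belongs in adhesion or imaging. Resin is warranted only if the disc is already crumbling in the block or at the blade.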